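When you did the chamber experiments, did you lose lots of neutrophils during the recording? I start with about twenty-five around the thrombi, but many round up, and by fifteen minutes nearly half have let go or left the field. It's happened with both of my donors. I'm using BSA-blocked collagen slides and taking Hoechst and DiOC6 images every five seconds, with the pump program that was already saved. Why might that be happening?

I haven't run chambers myself, but losing nearly half with that much rounding makes me suspect light damage first. Hoechst excitation every five seconds adds up to 180 exposures in fifteen minutes, and DiOC6 is a photosensitiser that can also impair mitochondria. Try frames every 15 to 20 seconds, minimal power and 2 × 2 binning, with Hoechst around 0.5 µg/mL and DiOC6 at 0.1 to 0.5 µM.

The saved pump program is next, as it may assume another syringe or channel, or contain a faster wash step. Check each step and the syringe diameter, weigh the output, and calculate the shear for your channel, aiming for about 100 s⁻¹. Keep whole blood flowing throughout, since a stop or even a gentle wash can leave cells slow and directionless, probably as attractants from the thrombi fade. Weak adhesion is third, because BSA-blocked collagen may offer little grip once cells leave the platelets.

To separate these, film one field as usual and photograph another in the same channel only at the start and at fifteen minutes, keeping everything at 37°C. If only the filmed field suffers, it's the light. If both do despite correct flow, try brightfield without dyes, then a fibrinogen coat over the collagen before blocking. Should DiOC6 prove responsible, label platelets with a nonblocking far red antibody.

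Count detachment separately from crawling out of view, since the latter may only call for a lower magnification.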